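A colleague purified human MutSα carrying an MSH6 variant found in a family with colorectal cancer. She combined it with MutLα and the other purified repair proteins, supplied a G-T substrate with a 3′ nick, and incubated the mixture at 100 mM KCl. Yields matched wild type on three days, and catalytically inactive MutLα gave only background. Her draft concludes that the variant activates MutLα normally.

The conclusion goes beyond the experiment. Her control establishes which nuclease is responsible, but repair through the correct nuclease can still look entirely normal when activation is impaired. An ordinary salt concentration can be enough to allow this, possibly by stabilizing weakened protein contacts. Replicates in that buffer all share the blind spot.

Before submitting, she should add up the salt in each tube, storage buffers included, and make it equal for variant and wild type. She should then compare the pair at 100 and 140 mM total KCl. At exactly those totals, she should also omit EXO1, RPA and polymerase and probe for incision after denaturing electrophoresis. Each condition needs at least three experiments, expressed as (variant − background)/(wild type − background). A lower ratio at higher salt would overturn her claim.

The precedent is narrow and comes from yeast, so she must find the range for human proteins herself. If wild type loses activity at 140 mM, she should use the highest intermediate concentration that spares it. Even an unchanged ratio needs support from a cellular assay.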